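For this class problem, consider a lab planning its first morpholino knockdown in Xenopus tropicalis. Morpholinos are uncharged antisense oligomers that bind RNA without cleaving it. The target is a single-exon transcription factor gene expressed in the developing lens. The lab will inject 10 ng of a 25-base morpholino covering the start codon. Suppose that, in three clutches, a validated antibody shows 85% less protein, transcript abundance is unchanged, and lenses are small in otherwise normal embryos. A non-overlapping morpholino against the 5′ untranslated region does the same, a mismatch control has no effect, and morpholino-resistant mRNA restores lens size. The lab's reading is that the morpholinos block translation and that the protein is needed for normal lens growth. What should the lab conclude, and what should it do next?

Let's start with the unchanged transcript, since that could look like a failed knockdown. It would be worrying with a reagent that destroys RNA, but a morpholino over the start codon simply obstructs initiation. Much less protein from the same amount of message is what we should see. Does having a single exon matter? It would rule out splice blocking, but translation blocking needs only an accessible leader or start site, and no intron is involved.

What about carrying the method from Xenopus laevis into the smaller tropicalis embryo? The same mass gives a higher concentration, so toxicity is a reasonable suspicion. From general knowledge, though, 10 ng is within the working range for tropicalis, and these embryos are otherwise normal. Its diploid genome also spares us the duplicated copies that complicate laevis knockdowns. The morpholino might have become ineffective before the lens formed, or maternal protein might have persisted, but the validated antibody shows an 85% loss.

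An unintended target is the more serious alternative, and the inactive mismatch control alone would not exclude it. However, a second morpholino with a non-overlapping sequence produces the same result, and resistant mRNA restores lens size. An off-target explanation would need both oligomers to damage the lens independently and the added mRNA to compensate by coincidence. Three clutches also make a peculiar batch of eggs unlikely.

Could the protein be lower merely because there is less lens tissue to make it? Then the transcript should have fallen with it, and it has not. A future mutant might look different through compensation or complete loss of the protein, but the lab is claiming only a requirement for normal growth, which partial depletion can establish.

None of these alternatives survives, so I am quite confident in the lab's reading. The morpholinos block translation, and the protein is needed for the lens to reach its normal size. The lab should write that up with its existing controls and move on to how the factor promotes lens growth.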